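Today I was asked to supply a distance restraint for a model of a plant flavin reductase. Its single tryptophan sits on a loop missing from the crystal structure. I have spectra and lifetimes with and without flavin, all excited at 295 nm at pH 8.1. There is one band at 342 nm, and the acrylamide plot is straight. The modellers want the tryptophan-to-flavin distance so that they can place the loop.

I could convert these lifetimes straight into a distance, but only if they belong to the tryptophan. Some protein tyrosines have a pKa of 7-8 instead of about 10.5. The ionized fraction is 1/(1 + 10^(pKa − pH)), so such a residue could be half ionized or more here. Tyrosinate absorbs at 295 nm and emits at 340-345 nm, and neither one band nor a straight plot excludes it.

My most important job is therefore to replace the tryptophan and measure that variant at matched concentration, pH and settings. If it is essentially dark, I can use the existing lifetimes.

If it emits, I will titrate its 295 nm absorbance against pH beside free tyrosine and fit the pKa. A rise near pH 8 supports tyrosinate once I exclude impurities, unfolding and flavin changes. Subtracting its spectrum would be approximate, since mutation can alter the background.

To isolate the loop, I will then grow a tryptophan auxotroph, wash it, starve it for about 30 minutes and add 7-azatryptophan before induction. I will excite at 310-320 nm and detect near 380 nm, confirming that unlabelled protein gives no band and that labelled enzyme keeps its activity and kinetics.

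Next I will fit the anisotropy decay to r(t) = r₀exp(−t/θ). A θ near 1 ns means a mobile side chain, while one matching whole-protein tumbling means a fixed one.

Donor lifetimes with and without flavin give E = 1 − τDA/τD, and then R = R₀(1/E − 1)^(1/6), using the half-transfer distance R₀ for my actual donor. Removing flavin could change the structure, so I will cross-check against enhanced flavin emission. The usual orientation factor of 2/3 assumes free rotation, and 0.02 would roughly halve the distance. If the residue is fixed, the modellers get a range.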